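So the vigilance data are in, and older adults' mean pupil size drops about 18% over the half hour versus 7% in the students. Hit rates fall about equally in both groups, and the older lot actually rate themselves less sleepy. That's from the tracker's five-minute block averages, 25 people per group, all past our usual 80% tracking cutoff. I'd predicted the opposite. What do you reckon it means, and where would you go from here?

My bet is that much of the extra drop is measurement error, given that neither performance nor sleepiness follows it. The block averages may include blinks and dropouts as zeros, and an 80% cutoff leaves room for that to explain the whole gap. Alternatively, older eyelids may increasingly cover the pupil, shrinking the estimate while tracking still counts as valid.

Export the raw samples and plot data loss in the analysed eye by block and group, counting blinks as missing. If your tracker is an SMI, loss could exceed 20% despite your cutoff, because its tracking ratio doesn't count blinks as lost and long dropouts can be labelled as blinks. Recompute block medians with zeros removed and 100 ms trimmed around blinks. If the gap closes, it was the averaging. If not, check any eye videos, or see whether pupil height falls while width holds, which indicates lid coverage and means you should use width. If sizes are in pixels, check for people leaning back too. Then test the group by block interaction in millimetres as well as percentages, since older pupils start smaller.

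If the difference survives, it could reflect older adults starting with more effort and then settling, which would show as a steep early fall. Sleepiness ratings compare poorly across ages, so look at whether pupil changes track ratings and reaction times within individuals.

If only averages were saved, rerun about five people per group with raw samples and eye video before interpreting the result.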